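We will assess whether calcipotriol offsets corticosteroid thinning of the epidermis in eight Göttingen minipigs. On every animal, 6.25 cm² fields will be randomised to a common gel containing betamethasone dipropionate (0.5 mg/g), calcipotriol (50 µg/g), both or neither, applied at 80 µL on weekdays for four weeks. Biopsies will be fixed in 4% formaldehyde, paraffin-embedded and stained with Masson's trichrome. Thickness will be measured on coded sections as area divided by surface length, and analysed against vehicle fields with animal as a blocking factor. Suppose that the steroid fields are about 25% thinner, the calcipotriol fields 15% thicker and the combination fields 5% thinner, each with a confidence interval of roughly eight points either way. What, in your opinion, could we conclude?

A basal keratinocyte in one of your fields receives drug from a reservoir in the stratum corneum, topped up each weekday. The steroid slows its division, while calcipotriol on normal skin tends to provoke mild irritation and proliferation. Exposure dips at weekends, but could the cell recover enough to erase the effect? Epidermal renewal takes weeks, so a two-day pause should matter little. After biopsy, the cell has no time to remodel its layer before fixation, and processing shrinkage should be similar across fields.

The same cell could also receive drug from a neighbouring field through rubbing or spreading. Substantial transfer would blur the treatments together, yet your single-drug fields differ by 40 points, so it is unlikely to be driving the result.

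I think you can conclude that calcipotriol offsets most of the steroid's epidermal thinning over four weeks in this model. The combination recovers about 20 of the 25 points lost, comfortably beyond the uncertainty, and you should report that contrast directly. Its interval, from about 13% thinner to 3% thicker than vehicle, still allows modest residual thinning. Independent opposing effects would predict roughly 10 to 14% thinning, so the data do not establish a specific blockade of steroid action, and the conclusion applies to epidermal thickness only.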